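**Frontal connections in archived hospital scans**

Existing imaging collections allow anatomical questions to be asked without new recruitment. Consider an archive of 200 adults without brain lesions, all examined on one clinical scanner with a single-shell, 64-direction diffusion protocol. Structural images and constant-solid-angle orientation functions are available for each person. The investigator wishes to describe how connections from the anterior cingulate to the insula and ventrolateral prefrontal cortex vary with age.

The usual approach is to track directly through the fitted orientation functions, but this often misses both connections. Their fibers cross the cingulum, forceps minor and anterior thalamic radiation, whose dominant anterior–posterior signal diverts even probabilistic streamlines. An apparent age effect could therefore reflect those bundles.

When an initial run yields few lateral streamlines and the intervening functions point mostly anterior–posteriorly, rescale them before tracking again. Outline the deep frontal crossing region on a template, omitting the poorly aligned gray–white boundary. Align voxels and orientations across participants, and sample a few hundred common directions. For voxel v and direction d, compute the across-participant standard deviation of amplitude, SD(v,d). Within that region in native space, replace F(v,d) with F(v,d)/SD(v,d), which promotes weak but reproducible orientations. Retain the original tracking settings.

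Recovered routes should agree with macaque tracing, and gains should concentrate in the two targets. Equal gains everywhere suggest mere flattening. Support for the procedure is narrow and does not extend to multi-tissue deconvolution, so present age effects with and without it.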